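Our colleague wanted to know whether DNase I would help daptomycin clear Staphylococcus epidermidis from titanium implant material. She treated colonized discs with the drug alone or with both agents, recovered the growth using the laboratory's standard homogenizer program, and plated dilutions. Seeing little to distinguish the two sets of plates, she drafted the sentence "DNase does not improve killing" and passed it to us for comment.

Plate counts arise from particles, each of which founds one colony whether it carries one living cell or twenty. Staphylococcal aggregates can pass through a homogenizer intact, yet come apart when their extracellular DNA is cut. Her plates are thus compatible both with no benefit and with fewer survivors in smaller groups.

For now, her sentence should read, "Recoverable CFU did not differ, although disaggregation could have masked killing."

To say more, she needs vehicle and enzyme-only discs in a repeat run, with spent medium and washes counted. She should estimate (combination − drug) − (enzyme − vehicle) in mean log10 units, with a confidence interval. A negative estimate supports a benefit if DNase inflates both comparisons alike, which is unproven here.

Our main request is microscopy of what she plates. Should aggregation differ, she should remove the daptomycin and gently sonicate half of every sample until counts plateau and particle sizes agree, checking for damage with a dispersed culture. If the counts still match, she can report no detectable extra killing.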